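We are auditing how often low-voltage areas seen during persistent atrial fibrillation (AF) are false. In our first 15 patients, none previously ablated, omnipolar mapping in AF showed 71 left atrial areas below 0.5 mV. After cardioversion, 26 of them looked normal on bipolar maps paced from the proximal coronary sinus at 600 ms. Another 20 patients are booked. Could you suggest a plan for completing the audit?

Voltage depends on rate, so tissue that is low in AF can recover at 600 ms simply because it is activated more slowly. Expect most such areas to reappear with rapid pacing. Your 26 are therefore indeterminate.

In the remaining patients, map at 600 ms and then 250 ms before ablation, changing nothing else. Require 1:1 atrial capture and pause if pressure drops. Report areas as fixed (low at 600 ms), functional (low only at 250 ms) or unconfirmed (normal at both), counting the first two as reproduced. Evidence is still limited, so report your own reappearance rate.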